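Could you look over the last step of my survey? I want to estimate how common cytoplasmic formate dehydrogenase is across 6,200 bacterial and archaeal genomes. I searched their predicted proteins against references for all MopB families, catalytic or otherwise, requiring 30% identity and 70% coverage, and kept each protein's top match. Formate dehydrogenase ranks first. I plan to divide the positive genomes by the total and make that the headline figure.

For now, that figure is an upper bound on detected carriers. A substantial share of the hits may be Nqo3/NuoG, a complex I subunit with the same fold and iron-sulfur domains but no molybdenum or tungsten cofactor. Including it among your references does not prevent this, because one missing ligand hardly changes a score. Strong matches therefore need the same inspection as weak ones.

1. Repeat the search on nucleotide sequences and translate whole genes, preserving selenocysteine codons that annotation may have read as stops.
2. Align every candidate with characterized enzymes and NuoG proteins. Use a solved structure to distinguish the metal-ligand column from the iron-sulfur cysteines.
3. Retain sequences with cysteine or selenocysteine there, and exclude well-aligned sequences without either. Fragments and doubtful alignments remain unresolved.
4. Compare the calls with a tree and neighboring genes. Adjacent complex I genes indicate NuoG.
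5. Divide the number of genomes with a retained sequence by 6,200, then repeat with unresolved candidates included.

Report both values and the fraction of hits excluded, and rank the families again. The ligand alone does not prove substrate, activity or direction.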